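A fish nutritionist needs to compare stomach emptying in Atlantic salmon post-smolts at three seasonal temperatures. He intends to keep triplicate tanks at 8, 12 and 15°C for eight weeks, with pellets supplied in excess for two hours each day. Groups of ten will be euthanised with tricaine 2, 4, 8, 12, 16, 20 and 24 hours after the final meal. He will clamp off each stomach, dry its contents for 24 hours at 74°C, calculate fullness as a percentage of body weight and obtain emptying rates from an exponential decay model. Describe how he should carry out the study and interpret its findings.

Consider what one salmon experiences. After eight weeks it is acclimated to its temperature and feeding schedule. It eats during the two-hour window, the pellets soften, and its stomach begins passing them on. That softening can produce a lag, so emptying may not be strictly exponential. However, a 7°C span should change the rate by roughly 1.6- to twofold, and a modest lag is unlikely to erase or reverse that. Seven sampling times let him inspect the shape and check the ranking against half-emptying times read directly from the data.

A warmer fish will probably also eat more, while a cold one may retain some of yesterday's meal. Fitting a separate starting fullness for each tank accommodates both, since he is following the decline of everything in the stomach. Meal size can still influence the rate, but that is part of the seasonal response of fish fed to appetite.

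The fish then sees a net enter its tank repeatedly, and is eventually caught itself. Stress can slow emptying or cause regurgitation, but brief, quiet netting applied equally across tanks is unlikely to rival the temperature effect. Its few minutes in tricaine are negligible against many hours of digestion. He should use a rapid overdose, buffered as needed and at tank temperature, check the bath for pellets and clamp both ends of the stomach promptly.

He can go ahead as planned. Have him remove uneaten feed, time sampling from the end of the meal, withhold the next feed and sample every tank at each time. He should confirm that contents reach constant dry weight, express them as a percentage of body weight, and fit S(t) = S₀exp(−kt) per tank by nonlinear regression, keeping empty stomachs in. He can then compare k and half-time, ln(2)/k, flagging any half-time beyond 24 hours as extrapolated. Expect the slowest emptying at 8°C and probably the fastest at 15°C, with 12 and 15°C possibly close, and interpret these as rates for acclimated salmon fed to satiation daily.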